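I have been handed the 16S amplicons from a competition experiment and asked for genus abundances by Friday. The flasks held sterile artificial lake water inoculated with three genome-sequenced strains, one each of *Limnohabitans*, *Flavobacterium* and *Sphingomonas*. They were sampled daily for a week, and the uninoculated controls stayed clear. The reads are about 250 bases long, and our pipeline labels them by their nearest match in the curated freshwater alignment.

My first thought is whether I can trust a nearest label for *Limnohabitans*. In a lake sample I would hesitate. Only a handful of bases distinguish it from its neighbours, so flaws in the reference alignment can shift a placement, and Lhab-A2 seems to include *Polaromonas* relatives as well. There I would realign the references with my reads, bring in every adjacent genus, and see which groups survived a change in length.

But these flasks received three known strains, and only one belongs to Comamonadaceae. The others are an alphaproteobacterium and a member of Bacteroidota. They differ at dozens of positions even in a short read, so a few misplaced columns cannot turn one into another. Their genomes already establish their identities. The ordinary pipeline will do, and I will work through it in order.

1. I will filter the reads by quality, remove primers, denoise, and discard chimeras.
2. I will assign the variants using the curated alignment as it stands.
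3. I will match the abundant variants to the 16S genes in the three genomes, as I would for any defined community. Differing operon copies may give one strain several variants, which I will pool.
4. I will look over the blanks and any unmatched variants for contamination, listing unexpected sequences separately.
5. I will total the reads for each genus and divide by the retained reads in that sample. To approximate shares of genomes, I will also divide each strain's count by its 16S copy number and rescale the three values to sum to one.
6. I will plot each flask over time, stating that these are relative abundances, since a rising share need not mean growth.

Whatever tribe name the pipeline attaches to the reads from our *Limnohabitans* strain, I can enter them under that genus and send the table.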